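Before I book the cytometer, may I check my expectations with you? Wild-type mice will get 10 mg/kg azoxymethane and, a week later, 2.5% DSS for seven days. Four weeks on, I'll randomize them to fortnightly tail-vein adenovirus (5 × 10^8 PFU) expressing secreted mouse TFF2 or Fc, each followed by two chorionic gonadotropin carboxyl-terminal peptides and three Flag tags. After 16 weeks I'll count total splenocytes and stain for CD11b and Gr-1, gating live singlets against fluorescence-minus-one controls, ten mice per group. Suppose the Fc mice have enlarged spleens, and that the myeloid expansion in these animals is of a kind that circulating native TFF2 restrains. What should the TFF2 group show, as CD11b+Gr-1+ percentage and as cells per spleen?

The TFF2 group should be lower on both measures, with the larger fold drop in CD11b+Gr-1+ cells per spleen. Tail-vein adenovirus mainly transduces the liver, which will secrete the fusion into the blood, where it can restrain the expansion. Your Fc mice share the vector and tags, so the difference points to TFF2.

Could the additions stop it working, given that they roughly double its mass? They would have to disrupt the trefoil domains or cover their binding surface. But those domains are compact and held by disulfides, and the extra mass is a flexible, hydrophilic tail attached after them. CTP generally leaves its partner active while slowing clearance, so I'd expect a functional protein with longer exposure.

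As for the counts, these myeloid cells contribute to the enlargement, so restraining them lowers both their share and the splenocyte total. Purely for illustration, 20% of 200 million cells is 40 million, whereas 10% of 140 million is 14 million. Multiply each mouse's live-singlet fraction by its own viable count, and go ahead with the booking.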